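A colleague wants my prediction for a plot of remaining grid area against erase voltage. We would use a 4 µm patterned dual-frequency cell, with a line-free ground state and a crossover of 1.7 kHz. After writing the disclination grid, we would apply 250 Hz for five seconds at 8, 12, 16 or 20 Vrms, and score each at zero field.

I notice that every condition pushes the same way, only harder. That need not free a system from a metastable state, probably because the push bends the trapped structure without dismantling it. Here all four voltages raise the director, and all can let some grid grow back. I expect scatter with no dependable threshold, and a lucky clean run could have us adopting a voltage that fails later.

Since low frequency alone won't give a trustworthy erase, I'll add a condition that exploits the line-breaking fluctuations near crossover. It will use 8 Vrms throughout, ramping from 5 kHz down to 1 kHz over tens of seconds, then dwelling at 1 kHz until the cell is largely upright with no lines, before switch-off. I'll repeat it and score the relaxed texture without polarizers, counting periodic patches as failures.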